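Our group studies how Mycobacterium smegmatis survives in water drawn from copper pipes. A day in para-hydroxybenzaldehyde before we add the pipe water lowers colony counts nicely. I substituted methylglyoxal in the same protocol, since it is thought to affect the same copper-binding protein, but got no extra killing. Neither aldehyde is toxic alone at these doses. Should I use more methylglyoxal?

Keep the dose, and try adding fresh methylglyoxal together with the pipe water, alongside your existing schedule. Aldehydes that share a target can need opposite timing. In *M. tuberculosis*, early para-hydroxybenzaldehyde promotes copper killing, whereas methylglyoxal promotes it on simultaneous addition and apparently hinders it after pretreatment. That reversal is thinly documented and needs checking in your system.

Match untreated and single-treatment controls to each timing, test several copper levels, and find log10(combination / aldehyde only) − log10(copper only / untreated). Consistently negative values mean that schedule sensitizes, and consistently positive values mean it protects.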